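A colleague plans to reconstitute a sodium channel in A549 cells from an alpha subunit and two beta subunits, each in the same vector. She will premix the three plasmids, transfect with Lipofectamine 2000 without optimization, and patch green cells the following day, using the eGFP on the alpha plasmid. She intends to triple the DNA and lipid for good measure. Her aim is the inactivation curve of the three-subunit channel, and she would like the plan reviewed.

The choice of cells needs changing. With this procedure, roughly half of the expressing cells detectably express all three plasmids. A green cell with a sodium current therefore does not establish that both beta subunits are expressed, and her average could mix different channel compositions. My own suspicion is that some apparently missing plasmids are just expressed very weakly, but I would not assign a composition on that basis.

Tripling the dose will not improve the share. She should stay at 2 µg of total DNA per million cells.

I would add eCFP to one beta plasmid and mCherry to the other. On the rig, she should use single-plasmid dishes to unmix the colors, then set each threshold with a dish lacking only that plasmid. Each color will be about half as bright as it is alone. This identifies cells expressing the set, though I cannot promise it will change her curves. Green alone would be acceptable if a three-color pilot showed that enough green cells have both other colors. For the first recordings, she should patch only cells that clear all three thresholds.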